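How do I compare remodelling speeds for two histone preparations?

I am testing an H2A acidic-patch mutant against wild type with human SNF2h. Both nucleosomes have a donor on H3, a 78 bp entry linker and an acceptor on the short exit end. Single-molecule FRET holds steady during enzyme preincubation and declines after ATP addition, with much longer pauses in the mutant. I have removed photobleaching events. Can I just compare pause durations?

Yes. Compare mean pauses within one labelling class, bootstrapping over molecules for confidence intervals.

Trouble can arise when an internal dye enters the core, potentially causing failed attempts that look like rises and resets. That calls for a sliding gel against unlabelled nucleosomes, plus ATP-free traces, since binding can supply half the rise and reset equally often. Reports are few and conflicting, so test any entry-labelled design yourself.

Your acceptor moves outward, and preincubation already accounts for binding. Read the longer pauses as slower remodelling of the mutant.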